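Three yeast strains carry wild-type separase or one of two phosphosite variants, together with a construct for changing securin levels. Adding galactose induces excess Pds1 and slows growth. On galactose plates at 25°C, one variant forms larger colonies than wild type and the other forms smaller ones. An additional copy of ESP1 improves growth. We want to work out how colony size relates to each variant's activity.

Let A be separase activity left after inhibition by securin, and let growth G peak at an optimum A₀. For small changes, ΔG ≈ sΔA, where the slope s is positive below A₀ and negative above it.

Partial securin depletion can push A above A₀, making weaker alleles grow better. Here securin is overproduced, which pushes A below A₀, as rescue by additional ESP1 confirms. Therefore s is positive, and the usual reading holds. Larger colonies indicate more effective separase activity under these conditions, and smaller colonies indicate less.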